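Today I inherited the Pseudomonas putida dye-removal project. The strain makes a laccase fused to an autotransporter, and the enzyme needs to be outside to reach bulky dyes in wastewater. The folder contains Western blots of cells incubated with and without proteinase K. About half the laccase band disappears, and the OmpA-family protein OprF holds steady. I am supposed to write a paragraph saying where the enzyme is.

Can I trust OprF here? In E. coli, an awkward fusion can let protease remove nearly half of a soluble periplasmic protein while OmpA barely changes. I don't know that OprF behaves likewise, so I need to check, and for now the location is undetermined. I will reprobe these samples for a soluble, protease-sensitive periplasmic protein such as SurA and calculate treated over mock for each band. Only if laccase falls clearly further than that marker will I credit exposure. Then I will confirm by staining unpermeabilized cells alongside displayed and periplasmic controls.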